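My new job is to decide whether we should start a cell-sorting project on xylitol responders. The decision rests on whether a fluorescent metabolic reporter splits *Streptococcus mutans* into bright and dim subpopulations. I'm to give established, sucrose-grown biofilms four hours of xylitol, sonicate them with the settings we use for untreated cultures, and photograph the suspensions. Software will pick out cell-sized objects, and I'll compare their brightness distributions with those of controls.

Before thinking about distributions, I need to know which cells will get into them. Four hours of xylitol can make sucrose-grown *S. mutans* biofilms withstand sonication that disperses controls. That is known in an *irvR*-overexpressing laboratory strain, so for our reporter strain it's a possibility I need to check.

If it happens, the software will silently discard the aggregates. I'd be comparing most of the control population with only the easily freed treated cells, and could miss a subpopulation or misjudge its size.

So I'll start with about three biofilms per group, looking at raw images for clumps and at the growth surfaces for leftovers. If both are equally rare, our settings stay.

If not, I'll first try sonicating for longer in stages. At each stage I'll image and plate both groups and follow reporter brightness, since I can't assume that viability or fluorescence will hold up. All samples will get the briefest routine that breaks up the toughest group without harming either.

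I'll judge the sorting project only on suspensions that pass. If I can't get any, I'll recommend studying the reporter in intact biofilms.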